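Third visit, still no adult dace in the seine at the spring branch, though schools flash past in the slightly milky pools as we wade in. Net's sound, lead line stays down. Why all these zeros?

Most likely the dace are bolting before the net closes, since schools are passing you as you wade in. If you can see about 1 m or more underwater, snorkel slowly upstream before any netting. Even in slightly milky pools, that often finds dace a small seine misses.

If it's murkier or you need specimens, quietly set block nets across both ends of a pool, wait 15 minutes, then seine towards one of them, or drive the fish into a stationary bag seine.

They may also be tucking under banks or rocks, so kick that cover into the net. It's possible, too, that those schools are another species, so get a few in hand if you can't identify them underwater.

Watch from the bank during one haul to see where they go, if the water allows. If enclosed pools still yield nothing, try baited minnow traps for a few hours or overnight, or a backpack electrofisher if permitted. Record the three visits as non-detections, because they don't establish absence.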